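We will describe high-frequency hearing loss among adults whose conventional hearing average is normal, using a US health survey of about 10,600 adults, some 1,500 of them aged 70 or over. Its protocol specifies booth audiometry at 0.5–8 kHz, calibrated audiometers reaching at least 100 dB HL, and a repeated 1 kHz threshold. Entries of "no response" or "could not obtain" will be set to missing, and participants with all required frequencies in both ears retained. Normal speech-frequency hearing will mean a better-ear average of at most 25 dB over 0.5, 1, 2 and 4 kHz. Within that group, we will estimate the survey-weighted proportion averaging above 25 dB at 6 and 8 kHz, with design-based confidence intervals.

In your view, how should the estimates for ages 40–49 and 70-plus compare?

A "no response" entry usually means that the threshold lies beyond the audiometer's limit, so setting it to missing removes people with the worst hearing. This happens mostly at 6 and 8 kHz in older adults and would lower their estimate.

To alter the comparison, however, it would have to be common among people who otherwise qualify. They must average 25 dB or better through 4 kHz in one ear, so failing to hear about 100 dB requires an exceptionally steep loss or a much poorer second ear. Most people with absent responses would already have failed the speech-frequency criterion. As an illustration, if true prevalence in the older group were 85% and as many as 5% of that group were dropped, all of them cases, the estimate would still be 80/95, or about 84%. That shift is negligible beside the age difference.

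The estimate for ages 70-plus should therefore be much higher than for ages 40–49. Roughly, I would expect a large majority of the older group, perhaps 70–90%, against perhaps 10–35% in their forties, depending on whether the better or either ear defines high-frequency loss. Age-related loss begins at the highest frequencies, so even older people with a preserved speech average usually have raised thresholds at 6 and 8 kHz. Only a few hundred older participants may qualify, making their estimate less precise, but the confidence intervals should be clearly separated.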